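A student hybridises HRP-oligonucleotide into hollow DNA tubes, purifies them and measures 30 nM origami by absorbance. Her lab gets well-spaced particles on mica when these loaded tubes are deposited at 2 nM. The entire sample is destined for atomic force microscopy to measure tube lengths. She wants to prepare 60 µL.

Question 1: When would absorbance alone be a poor guide to dosing?

It falls short when catalytic rate matters. Tubes can be fivefold or more below free conjugate, while well-loaded closed cages can be about tenfold above. Findings conflict, so check activity per origami in your own buffer and substrate.

Question 2: Does that concern apply here?

No. Length imaging depends on particle numbers, which DNA absorbance supplies whatever the enzyme's activity.

Question 3: What should she pipette?

Ordinary dilution gives 2 × 60 / 30 = 4 µL of stock, plus 56 µL of deposition buffer.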